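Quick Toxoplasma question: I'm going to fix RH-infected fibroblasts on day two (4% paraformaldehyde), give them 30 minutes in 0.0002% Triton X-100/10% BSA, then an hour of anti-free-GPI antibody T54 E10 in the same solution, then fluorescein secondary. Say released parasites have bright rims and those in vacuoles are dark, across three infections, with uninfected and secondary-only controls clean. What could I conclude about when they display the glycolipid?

An antibody reaches a released parasite directly, but must cross both the host plasma membrane and the vacuole membrane to reach an intracellular one. The comparison therefore depends on whether those membranes have been opened.

Triton X-100 at 0.0002% is roughly 3 µM, about seventyfold below its critical micelle concentration and 500-fold below the usual 0.1%. The 10% BSA, roughly 1.5 mM, binds detergent and will lower the free concentration further. Paraformaldehyde can make some membranes leaky, but does not reliably admit antibodies through both barriers. Most vacuoles will probably remain inaccessible, which is enough to produce the entire pattern even if every parasite carries the same amount of glycolipid. Clean uninfected and secondary-only controls address false staining rather than missing staining, and three infections would reproduce the same access problem.

The result would show that released, fixed parasites display accessible free GPI, but would say nothing reliable about when display begins. Antibody exclusion is the likeliest explanation for the dark vacuoles. Co-staining for the constitutive surface protein SAG1 under identical conditions, ideally with an antibody of the same class, would test this: dark vacuoles would confirm failed access. Permeabilization should then be titrated with saponin, digitonin or more Triton until intracellular SAG1 stains, while checking that released parasites keep their rims, since detergent can extract glycolipids that formaldehyde fixes poorly. Parasites mechanically freed from vacuoles in the cold, fixed immediately and stained without detergent would provide a complementary test of display before natural egress.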